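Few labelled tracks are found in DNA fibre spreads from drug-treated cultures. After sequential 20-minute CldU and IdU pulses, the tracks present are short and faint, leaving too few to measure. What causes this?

The likeliest cause is that the drug suppresses replication so strongly that little analogue is incorporated. Vehicle spreads prepared alongside help separate the possibilities.

1. Forks are slowed or stalled. This fits short tracks with normal controls. Try three- and tenfold lower doses, or extend both pulses to 40 to 60 minutes in all samples. For acute effects, give CldU before the drug and add the drug with IdU, so the first label marks active forks.

2. Few cells remain in S phase. This is common after long treatments and explains scarce tracks, though not short ones. Shorten treatment to one or two hours and omit any dilution with unlabelled cells.

3. Labelling or detection is weak. If controls are also faint, use fresh analogues (25 µM CldU, then 250 µM IdU), denature in fresh 2.5 M HCl for 60 to 80 minutes, and check the antibodies. Some drugs also block nucleoside uptake.

4. The DNA is fragmented. If a total DNA counterstain shows broken fibres, harvest earlier, wash away dead cells and spread more gently.

The quickest check is EdU against DNA content by flow. Dim cells between 2N and 4N indicate suppressed incorporation, while an empty region indicates S-phase loss. Avoid measuring only the few good tracks, since that overestimates fork speed.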